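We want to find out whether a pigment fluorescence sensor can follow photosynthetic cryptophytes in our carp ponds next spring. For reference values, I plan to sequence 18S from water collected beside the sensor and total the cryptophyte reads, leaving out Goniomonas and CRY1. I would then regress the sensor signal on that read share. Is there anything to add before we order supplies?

Order Lugol's solution too. Fresh water in spring can yield mostly algal names among its cryptophyte reads while pigmented cryptophytes are scarce and plastid-free cells binding a cryptophyte probe are abundant, few of them CRY1. Deleting two lineages therefore doesn't establish that your reference represents algae.

Preserve part of every sample, keep it dark, and count and size the plastid-bearing cryptophytes in settling chambers. Accept filtered reads as relative abundance only if they follow equivalent count shares across the bloom. For your sensor regression, use the measured biovolume.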